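Dear student,

An antibody blot of HIV envelope protein is meant to show how much precursor has been cut into subunits. Yet antibodies that stain one free subunit strongly can, for unknown reasons, miss the precursor containing it. The probable precursor band then gets labelled as a variant of the other subunit.

Similarly, a vesicle marker used to find outputs in fly neurons can leave some transmitting branches almost dark, probably because it mainly follows peptide-filled vesicles and misses the small clear ones. Those branches get classed as input-only. In both cases, something present in an unrecognised form acquires the wrong identity. Now consider your project.

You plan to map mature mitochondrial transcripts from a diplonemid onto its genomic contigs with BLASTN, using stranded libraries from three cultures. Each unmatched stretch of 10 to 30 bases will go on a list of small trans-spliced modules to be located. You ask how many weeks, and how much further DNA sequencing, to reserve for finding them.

Your schedule depends on that list, and the list depends on one detector. BLASTN is your antibody, sequence that still resembles the DNA is the form it sees, and edited RNA is the form it misses. In diplonemid mitochondria, dense A-to-I and C-to-U editing often lies at module ends. Alignments stop there, so the end of an ordinary module looks like a missing mini-module. You could spend months seeking DNA that you already have.

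Book an analysis session before any sequencing. At each gap, extract somewhat more than the gap's length from both neighbours' genomic flanks, in transcript orientation. Extend without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. Where this fits, enlarge the module and leave the count unchanged. Consider leftover T runs as appended uridines, and search all contigs and raw DNA reads for the rest with the same tolerance. Budget new sequencing only for what remains unassigned.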